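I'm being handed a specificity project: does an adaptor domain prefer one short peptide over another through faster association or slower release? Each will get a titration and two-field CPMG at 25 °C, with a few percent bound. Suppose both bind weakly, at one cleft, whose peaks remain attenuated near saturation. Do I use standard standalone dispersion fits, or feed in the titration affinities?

A standard fit ties together two things that needn't match, the free and bound R2. An optimiser can't object to a bad premise; it just adjusts what it's allowed to. I remember that pollution models lacking a gas-combustion source blame more carbon on garbage fires and fit almost equally well, probably because shared markers have to go somewhere.

Here the attenuated peaks suggest an uncounted source of relaxation, exchange among bound conformations. The known response is a lowered bound population. Even for short peptides, Kd can be roughly tenfold high with correct |Δω|, so kon would be too low. The errors might cancel between peptides, but I can't assume so.

I'll feed in the affinities. After allowing for free-bound broadening in those peaks, I'll fix each population from its titration Kd and concentrations, and float bound R2 separately from free R2. From the shared kex I'll get koff = (1 − pB)kex, where pB is that population, and kon = koff/Kd. I'll report koff from both models and trust a kinetic explanation only if it survives both.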